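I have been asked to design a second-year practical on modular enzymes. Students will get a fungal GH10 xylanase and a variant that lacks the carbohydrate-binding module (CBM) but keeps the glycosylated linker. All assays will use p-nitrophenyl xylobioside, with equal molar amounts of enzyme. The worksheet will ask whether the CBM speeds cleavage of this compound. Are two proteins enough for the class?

When would I need a third? On milled straw at low solids and conversion, a leftover linker can make such a xylanase worse than its bare domain, exaggerating the CBM's value. Not every lab finds that, so for a straw experiment I would check using both truncations.

But these students will only use a soluble chromogenic substrate, where that penalty is absent. Removing just the CBM answers the worksheet's question. I will prepare the two proteins as planned and have the class compare rates per mole.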